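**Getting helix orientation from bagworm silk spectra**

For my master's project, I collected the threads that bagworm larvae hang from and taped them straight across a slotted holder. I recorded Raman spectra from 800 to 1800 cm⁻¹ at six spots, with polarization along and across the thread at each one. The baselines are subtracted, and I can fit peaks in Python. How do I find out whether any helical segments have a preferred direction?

**Best answer:** Base your verdict on the bands near 1266, 1241 and 1416 cm⁻¹ as well as amide I. It is tempting to use just the helix peak at 1658 cm⁻¹, but α- and 3₁-helices both scatter there and can share a fiber. When both are aligned, their opposing responses can erase the difference between your spectra.

1. Run one simultaneous fit per spot from 1150 to 1750 cm⁻¹. Use Gaussian–Lorentzian profiles, letting only their heights differ between polarizations. Do not normalize the spectra separately.
2. Place amide I components at 1640 for coil, 1658 for helix, 1671 for β-sheet, and 1684 and 1698 for turns. Give amide III roughly six components, among them 1266 and 1241. Include 1416 and the peaks beside it.
3. Convert each pair of heights to P = (I∥ − I⊥)/(I∥ + I⊥).
4. Get errors from your six spots and around 15 restarts, jittering initial centers and widths by ±5 cm⁻¹ and heights by 10%. Confirm that altering adjacent widths does not overturn the 1266 result.
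5. Check that coil is essentially unpolarized and that β-sheet bands have similar absolute P, with a negative sign at 1671.

Then read the helical bands together.

| Pattern | Interpretation |
|---|---|
| 1658 is near zero, but 1266 and 1416 are clearly polarized. | Helices are oriented and probably mixed. |
| 1658 is positive and 1266 is negative. | α-helices dominate, if axial. |
| 1658 is negative and 1266 is positive. | 3₁-helices dominate, if axial. |
| All are near zero with tight errors. | The result is consistent with random. |
| Any other pattern appears. | The result is inconclusive. |

A positive 1241 is insufficient by itself, because oriented sheets also produce it.

How widely cancellation occurs is unknown, so seek support for a mixture from solid-state ¹³C NMR. You cannot extract both composition and alignment strength from these data. Using two polarizations also presumes axial symmetry and may overlook certain tilts.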